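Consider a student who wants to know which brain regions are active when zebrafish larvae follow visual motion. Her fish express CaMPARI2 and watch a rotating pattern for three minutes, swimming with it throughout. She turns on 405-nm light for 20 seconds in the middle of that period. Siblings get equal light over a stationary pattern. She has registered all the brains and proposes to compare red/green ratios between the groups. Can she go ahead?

She can. Recall when the scheduling of conversion light causes trouble. If a stimulus evokes one fleeting burst, as in an escape, a short flash delivered straight afterward arrives before the indicator converts best. For that kind of experiment, you would hold the flash until roughly 500-750 ms after the stimulus, and you would pilot the interval yourself, because laboratories have not all seen the same benefit.

Now look at what her fish are doing. They have been following the pattern for over a minute when the lamp comes on, and they keep swimming through all 20 seconds of exposure. A lag of under a second hardly matters when activity and illumination overlap for that long. There is no isolated burst for her to miss.

So she keeps her protocol and does the ordinary analysis. For every region in every fish, she divides red by green, divides that by the region's median in the stationary group, and takes log2. Consistently positive values identify regions associated with seeing and following the motion.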